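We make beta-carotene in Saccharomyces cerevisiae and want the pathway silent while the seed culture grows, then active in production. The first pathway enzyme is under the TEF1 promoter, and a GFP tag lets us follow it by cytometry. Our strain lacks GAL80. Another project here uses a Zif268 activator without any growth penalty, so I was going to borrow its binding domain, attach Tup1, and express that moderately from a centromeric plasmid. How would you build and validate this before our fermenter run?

The most important change is to build on TetR. Zif268 can be well tolerated in an activator yet leave you without pickable colonies once it carries Tup1 or the Sin3 C-terminus. Moderate expression from a centromeric plasmid does not prevent this.

The suspected cause is silencing at unintended sites. Chance matches number about 2G/4^L, where G is genome size and L is site length. Twelve million bases and a nine-base site give about 90, fewer for a GC-rich site but many more if mismatches are accepted. One essential gene shut down could be enough. TetR has a 19-base operator and lets colonies grow normally with the same repression domains.

1. Fuse TetR to a linker bearing an SV40 nuclear localisation signal, followed by Tup1. Expect repression on the order of a hundredfold. Cyc8 or Mig1 residues 123–504 are comparable, while the Sin3 C-terminus is much weaker.
2. Drive the fusion from the HAC1 promoter, which supplies enough to silence a strong target.
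3. Put four tet operators into the enzyme's TEF1 promoter. You should not need a library, but insertions can change output, so measure the modified promoter without repressor as your baseline.
4. Transform the actual production strain, with an empty-vector control, and look for colonies in two or three days. Background matters, since some synthetic regulators slow growth in gal80 deletions while sparing GAL80 strains.
5. Read GFP cell by cell. Most cells should be dark, with up to roughly a tenth brighter, possibly through plasmid loss. Those could make pigment early.
6. Add 50 µM tetracycline and confirm that the whole population turns on.

The growth warning comes from limited, qualitative evidence, and the stray binding has not been mapped. If you need a zinc finger, make the TetR version too and compare plates before committing the fermenter. Weaker or inducible expression is an unproven remedy.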